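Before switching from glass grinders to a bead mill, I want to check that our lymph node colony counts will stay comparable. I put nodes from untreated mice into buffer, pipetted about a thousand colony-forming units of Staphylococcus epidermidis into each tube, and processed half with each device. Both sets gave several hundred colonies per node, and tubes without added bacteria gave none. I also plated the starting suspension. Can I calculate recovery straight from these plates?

Yes, the plates answer your question. Counts of this size become ambiguous when bacteria have drained to a node in a living animal and the investigator wants to show that they entered it. Organisms on the capsule or in attached lymphatics then look the same on agar as those inside, and their positions have to be scored in whole stained sections. You pipetted your bacteria into the tubes, so there is no anatomical location to establish.

For each tube, correct the colony count for dilution and for the fraction of homogenate plated. Divide that total by the number added, using your plated starting suspension as the reference, and multiply by 100. Compare mean percentage recovery between the devices and give a confidence interval for the difference. Treat tubes as replicates, averaging any duplicate plates first.

If the interval falls within the difference your lab can tolerate, the devices perform comparably in this check. Record the result as recovery of added bacteria in the presence of node tissue. No microscopy is needed.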